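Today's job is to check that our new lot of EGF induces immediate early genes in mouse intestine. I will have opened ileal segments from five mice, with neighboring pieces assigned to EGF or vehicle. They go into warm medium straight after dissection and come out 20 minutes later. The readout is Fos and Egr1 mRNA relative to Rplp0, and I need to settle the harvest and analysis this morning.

Will the piece I lift out still contain the cells that responded? With ileum, that becomes doubtful after overnight culture, when villi have come off into the medium and may have taken the induced transcripts along. In that case, the loose material needs its own extraction. These pieces spend only 20 minutes in medium, so the villi should still be attached, and the segment itself is the right sample.

I will use the ordinary harvest. I will chill the plate, lift each piece gently into lysis buffer, and homogenize it immediately, staggering the wells so that every exposure lasts equally long. The RNA gets DNase treatment before reverse transcription.

For each gene, I will subtract the Rplp0 Cq from the target Cq to get ΔCq, then calculate 2^−(EGF ΔCq − vehicle ΔCq) within each mouse. The five paired ΔCq differences go into the statistical test. One RNA preparation per well will answer the question about this lot.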